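A microbiologist naturally expects a colony that digests a polymer to clear the surrounding agar. With the fructose polymer levan, however, an active colony may turn it cloudier. Transparency probably requires more thorough breakdown, and chromatography of the agar reveals cutting that the eye would reject.

The biotin-attaching enzyme AirID can be misjudged too. Its relatives are tested by whether they tag themselves, but unfused AirID shows no such tagging even though it can label a protein carrying a biotin acceptor peptide. It possibly offers no accessible lysines to receive the tag. In each case, the convenient signal carries a condition that real activity need not meet.

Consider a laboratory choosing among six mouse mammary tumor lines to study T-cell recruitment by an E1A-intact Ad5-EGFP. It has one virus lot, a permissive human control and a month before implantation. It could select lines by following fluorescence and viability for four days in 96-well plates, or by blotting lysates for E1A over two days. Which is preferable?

The plate assay carries such a condition: infection must advance beyond early gene expression. A cell in which it stops there resembles the cloudy halo or the untagged enzyme. Entry would be underestimated, and a responsive tumor model might never reach an animal.

The blot should decide. Although the evidence is limited, mouse cells with no reporter, hexon or killing can express E1A, increase surface MHC I and CD80, and respond in vivo. Infect at 0, 10, 100 and 1,000 PFU per cell, and sample at 24 and 48 hours, with an immediately washed control. Resolve faint bands by RT-qPCR, including a reaction without reverse transcriptase, and retain every line that makes new E1A.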